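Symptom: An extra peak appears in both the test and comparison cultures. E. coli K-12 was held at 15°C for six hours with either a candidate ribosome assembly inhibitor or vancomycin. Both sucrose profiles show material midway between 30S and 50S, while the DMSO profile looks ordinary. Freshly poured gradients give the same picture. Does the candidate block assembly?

These samples cannot settle that. Prolonged cold exposure to vancomycin can itself yield a roughly 40S particle that overlaps authentic 50S precursors. Lysis is a possible but unproven explanation.

Repeat all treatments with [14C]-uridine added at dosing, harvesting after about five minutes and one hour. Look for a candidate peak while vancomycin still matches DMSO. Test that fraction for assembly factors such as DeaD. Remove the drug, add 1000-fold excess unlabeled uridine, and follow it for three hours alongside DMSO. Accept the particle as a precursor if it arises early, carries factors and matures.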